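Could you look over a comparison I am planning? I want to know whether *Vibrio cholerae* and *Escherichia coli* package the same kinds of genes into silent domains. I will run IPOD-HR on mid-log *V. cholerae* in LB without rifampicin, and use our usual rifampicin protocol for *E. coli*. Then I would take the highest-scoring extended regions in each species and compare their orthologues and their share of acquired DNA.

Taking only high scores could create a false species difference. AT-rich acquired DNA is reported to form positive domains in rifampicin-treated *E. coli*. In untreated *V. cholerae*, though perhaps not in every strain, some quiet, AT-rich regions overlapping H-NS sites form negative domains. You would count those as unsilenced.

1. Call sustained enrichment and sustained depletion in both organisms, giving four separate lists.
2. Examine the depleted regions replicate by replicate, taking known silenced islands first. Accept them as candidates only if they are already negative before polymerase subtraction, have solid input coverage and carry little polymerase.
3. Record each orthologue as lying in a positive domain, an accepted negative domain or neither. Tabulate acquired DNA the same way.
4. Consult silencer ChIP-seq before saying that the same protein occupies a locus in both species.

Your design changes treatment along with species, so a reversal of sign cannot be assigned to evolution alone. Score a locus that is positive in *E. coli* and passes as negative in *V. cholerae* as a candidate for conserved silencing.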